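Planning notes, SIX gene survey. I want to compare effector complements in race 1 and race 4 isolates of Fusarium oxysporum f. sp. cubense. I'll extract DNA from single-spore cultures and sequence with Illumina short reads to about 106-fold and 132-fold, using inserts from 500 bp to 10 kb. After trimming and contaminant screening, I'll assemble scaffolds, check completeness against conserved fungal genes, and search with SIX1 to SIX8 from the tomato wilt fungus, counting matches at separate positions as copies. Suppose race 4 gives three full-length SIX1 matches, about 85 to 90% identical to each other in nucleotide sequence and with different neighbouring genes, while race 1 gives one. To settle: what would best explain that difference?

Short-read assemblers join reads by shared sequence, so they can collapse nearly identical repeats or occasionally split one locus into two. Copies that are only 85 to 90% identical differ at roughly 10 to 15 bases in every hundred, which makes them easy to separate and is far beyond sequencing error at this depth. The fungus is haploid and the cultures come from single spores, so these are not alleles or a mixture of strains. Different neighbouring genes, with long inserts to support the scaffolds, also point to separate loci.

Could race 1 simply have lost two copies in assembly? That is unlikely, since both genomes have over 100-fold coverage and such divergent copies would not merge.

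The best explanation is a real difference in gene content, with three distinct SIX1 homologues in this race 4 isolate and one in the race 1 isolate. Their divergence suggests old duplications or separate acquisitions, and a gene tree including other isolates would help distinguish gain in race 4 from loss in race 1.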